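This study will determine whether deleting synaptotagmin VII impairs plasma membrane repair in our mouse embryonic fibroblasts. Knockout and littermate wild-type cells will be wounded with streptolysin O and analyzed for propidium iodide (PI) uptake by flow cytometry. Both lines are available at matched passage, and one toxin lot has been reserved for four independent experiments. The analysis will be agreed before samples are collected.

**Gate.** The boundary will be the 99th percentile of the no-toxin negative peak, with dead cells excluded and each genotype's baseline checked. It will remain fixed across doses. Valley gating would misclassify partly resealed cells with modest PI uptake as repaired.

**Conditions.** Toxin will bind on ice for five minutes at 50, 100, 150, 225 and 300 ng/ml. After 90 seconds at 37 °C with calcium, cells will be chilled and then stained for five minutes. Five-minute recovery will be secondary, because it can conceal slow repair, especially after mild wounding.

**Outcome.** Incomplete resealing will equal 100 × (P − P₀)/(100 − P₀), using percentages above the boundary with toxin (P) and without it (P₀). We will report all doses, emphasizing those where wild-type cells begin failing. Dim-peak medians, intermediate cells and bright cells will be reported separately, with calcium-free samples defining bright.

**Verification.** Support for this design is limited and differs among laboratories. The analyst must therefore inspect overlays, confirm comparable calcium-free permeabilization at a nonsaturating dose, and image attached fibroblasts.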